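A DNA footprinter would assume that aminoallyl-dU, standing in for thymine, leaves a gap in a ladder made by cutting at guanine and adenine. I read today that it gets cut as well, by an unknown mechanism. The extra bands pass for purines and throw off the numbering.

I also read about heating a sulfur-bearing biaryl with thiolate to remove two methyls. It can lose a sulfur and close a ring, perhaps driven by aromaticity, while its NMR spectrum keeps the expected symmetry. Each treatment reaches an unexpected group, and the result gets a familiar but wrong name.

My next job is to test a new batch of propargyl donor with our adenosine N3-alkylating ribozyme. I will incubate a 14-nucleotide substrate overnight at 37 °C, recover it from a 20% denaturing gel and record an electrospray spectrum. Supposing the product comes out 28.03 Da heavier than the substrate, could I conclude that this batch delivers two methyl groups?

I would be judging a reaction by material that has been through a second process, and anything fragile may have reacted again on the way. My alkylated base corresponds to the odd thymine or the biaryl, my purification to their treatments, and "dimethylated" to the familiar name. It fits the mass exactly, so I could discard perfectly good donor. Accurate mass exposes the missing sulfur, but it wouldn't rescue me.

In fact, +28.03 is what N3 propargylation gives after a denaturing gel. The inferred route runs from +38.02 through a ring-opened formamide at +56.03 to a deformylated aminoimidazole. Propargyl seems to go all the way, unlike methyl and allyl. A digest read at 260 nm could miss the product, so I'll compare crude, purified and unmodified RNA by mass. A 10 Da drop on purification would point to this route. Then I'll click with biotin azide, which should shift my product on a gel and leave a dimethylated strand where it was.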